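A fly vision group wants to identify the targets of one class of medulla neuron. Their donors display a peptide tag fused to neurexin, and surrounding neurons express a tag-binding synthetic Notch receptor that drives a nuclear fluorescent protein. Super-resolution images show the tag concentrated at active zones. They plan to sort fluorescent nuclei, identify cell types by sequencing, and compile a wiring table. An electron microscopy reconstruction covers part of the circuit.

Begin with what makes a nucleus fluorescent. In a simplified model, a cell's accumulated signal is

S = B + kt(Ls × As + Ln × An).

Here B is background, k is receptor responsiveness, t is exposure time, L is ligand density and A is contact area, with s denoting synaptic and n nonsynaptic membrane.

Staining estimates Ls/Ln. For a non-partner, however, As = 0, leaving S − B = kt × Ln × An. The enrichment ratio does not appear. Sparse ligand over a broad contact can therefore cross the sorting threshold, which probably explains why well-localized neurexin fusions label non-partners.

Since staining cannot supply that excess, measure it. From the reconstruction, choose receptor-expressing types that touch the donors without receiving synapses. For each fusion, measure the fraction of those cells labeled, and estimate background in driverless flies. Reject fusions exceeding background, and require that known partners still appear. Raising dose can raise Ln, so retest afterward.

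Try synaptobrevin and syndecan first. Their support comes from a few olfactory glomeruli, and other laboratories' results are mixed, so run this check on both before sorting.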